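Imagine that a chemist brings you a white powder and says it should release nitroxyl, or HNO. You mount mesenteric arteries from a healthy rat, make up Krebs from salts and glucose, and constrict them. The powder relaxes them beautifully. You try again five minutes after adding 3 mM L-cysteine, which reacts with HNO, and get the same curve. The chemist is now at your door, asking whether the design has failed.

Tell her that you don't know yet. You could have put Angeli's salt, our standard HNO donor, into that bath and seen the same overlap. Plenty of cysteine, added moments ago, can still fail when the buffer has no chelator. Include EDTA and the inhibition returns. We suspect that copper turns HNO into nitric oxide, but that hasn't been established, and the evidence comes from a single donor in this artery.

So what do you do tomorrow? You keep about 26 micromolar EDTA in the buffer all day, and you run the powder and Angeli's salt, each with and without cysteine. You include that control in every group, because diabetic vessels can pass where healthy ones fail.

Then you look in two directions. Has the curve moved right, meaning that control pEC50 minus cysteine pEC50 is positive? Has its maximum fallen? Put confidence intervals on both, because either counts.

If neither agent is inhibited, fix your assay. If only the standard is, you have evidence against extracellular HNO. If both are, tell her that the design has support, though you haven't proved it.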